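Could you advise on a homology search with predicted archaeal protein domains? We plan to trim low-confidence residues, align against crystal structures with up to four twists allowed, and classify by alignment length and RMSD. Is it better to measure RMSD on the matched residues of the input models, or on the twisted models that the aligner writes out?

Unreliable predicted loops would be most people's concern, but your trimming deals with those. I would look at the fact that one option reshapes each candidate before grading it. Unrelated structures often share small pieces, so placing the pieces separately can make a false match look close while hiding a different overall layout.

Your twists would do that for unrelated library entries, inviting wrong family assignments. This is established for distantly related domains, even with a cap on bends. For predicted models, whose own packing errors might favour some forgiveness, treat it as a strong suspicion.

Use the input models. Keep the flexible alignment's N residue pairs, ignore its fragment transformations, and superpose the original Cα coordinates once, with outlier rejection off. Score each pair as RMSD − mN, choosing m and the threshold on labelled pairs that include predicted models. Then compare rigid and twisted scoring on held-out superfamilies at 90% sensitivity, where the rigid version should reject more decoys.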